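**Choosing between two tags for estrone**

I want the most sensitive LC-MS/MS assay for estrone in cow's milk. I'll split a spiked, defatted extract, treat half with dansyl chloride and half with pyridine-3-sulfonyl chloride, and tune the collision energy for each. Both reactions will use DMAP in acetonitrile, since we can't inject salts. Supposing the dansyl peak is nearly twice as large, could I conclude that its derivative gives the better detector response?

**Best answer**

Your comparison assumes that one shared additive serves two reactions equally well. Where it favours one partner, a difference in the amount made passes for a difference in response per molecule.

With estradiol, DMAP delivers roughly 70% of the carbonate-buffer yield for dansyl chloride but only 40% for pyridine-3-sulfonyl chloride. If estrone behaves similarly, which needs checking, that could explain your whole gap, and you might discard a good tag.

Choose the base for each reagent. DMAP works with an activated aryl fluoride, but for sulfonylating estradiol it is quinuclidine that equals carbonate with both of your tags. Run each estrone reaction with quinuclidine free base in acetonitrile, beside a carbonate control, and desalt them identically. Compare the tags once each gives about 100% of its control's absolute area.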